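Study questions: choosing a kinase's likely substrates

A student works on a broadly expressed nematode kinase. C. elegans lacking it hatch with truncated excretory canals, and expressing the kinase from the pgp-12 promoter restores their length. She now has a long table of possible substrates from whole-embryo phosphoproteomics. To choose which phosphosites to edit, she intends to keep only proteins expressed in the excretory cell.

1. How could filtering straight away discard the real substrate?

The kinase might act in another tissue. Reporters for pgp-12, and also glt-3, are expressed elsewhere in embryos, when canal outgrowth begins. Her rescue is compatible with autonomy but does not prove it. How often this misleads is unknown.

2. What would justify the filter?

She should image her promoter fragment in entire embryos up to hatching, at matching copy number. If other cells express it, she should rescue with the 785 bp preceding the T28H11.8 start codon, after checking that reporter too. Success supports the filter. Failure settles little, because this driver may start too late.

3. How can she show that the cell requires the kinase?

She can tag the endogenous kinase with ZF1, express ZIF-1 from the validated driver, and look for short canals with protein loss confined to that cell. Driver-only and tag-only animals must hatch with normal canals. The embryo's own ZIF-1 degrades tagged proteins in early somatic cells, so an early requirement calls for zif-1(gk117).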